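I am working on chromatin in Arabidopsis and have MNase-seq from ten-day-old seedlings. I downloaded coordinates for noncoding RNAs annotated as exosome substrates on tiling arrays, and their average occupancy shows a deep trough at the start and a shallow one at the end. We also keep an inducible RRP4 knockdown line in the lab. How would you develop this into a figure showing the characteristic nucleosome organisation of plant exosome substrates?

First test whether each listed RNA actually accumulates when RRP4 is depleted in your seedlings. Your shallow trough could be a weak feature of all substrates, or a strong feature of a few stable transcripts listed by mistake. The pooled curve cannot distinguish these.

1. Obtain replicated, strand-specific RNA-seq from induced knockdown and identically treated control seedlings, grown as for the MNase experiment. Use rRNA depletion. Scale coverage to ten million mapped reads and average the replicates.

2. Calculate (knockdown + 1)/(control + 1) at every base. Confirm entries that stay at roughly twofold or above.

3. Inspect coverage and fold change in the remainder. A well-covered RNA that does not rise is a doubtful substrate, although another nuclease might still degrade it. A barely covered RNA is undecided.

4. If you can, call substrates afresh from the ratio with a hidden Markov model favouring long segments. Exclude snRNAs, snoRNAs, rRNAs and artefacts of the silencing construct. Merge same-strand fragments using a gap checked by RT-PCR. Discard calls under 100 nucleotides or in the bottom third of nonzero knockdown coverage, and match the rest to the list by at least 25% overlap of either length.

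5. Draw separate curves for the whole list, the confirmed entries and the unconfirmed entries, in unscaled 500 bp windows at both ends. Add coding genes and stable noncoding RNAs, and repeat with slightly different fold cutoffs.

6. Base your description on the confirmed curve. If the end trough sits mainly in unconfirmed entries, do not claim it for exosome substrates. If it persists, examine adjacent genes and MNase bias.

7. Check boundaries against independently mapped ends and, if possible, repeat in another line. Uncertain ends blur troughs, so a flat curve means only that no well-defined depleted region is visible.

The evidence for this problem is limited and comes from yeast. Your separated curves will show whether it affects this list.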